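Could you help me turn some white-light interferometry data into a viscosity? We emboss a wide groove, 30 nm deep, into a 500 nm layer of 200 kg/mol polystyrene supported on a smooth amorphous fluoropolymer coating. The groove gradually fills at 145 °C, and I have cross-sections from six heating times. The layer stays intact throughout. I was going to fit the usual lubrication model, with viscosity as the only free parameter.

The filling rate measures viscosity and wall slip together, so a good fit cannot reliably separate them. Gentle flow suppresses slip, but polystyrene above roughly 100 kg/mol retains a slip length b of 300–350 nm on this coating. That plateau scales as monomer size times entanglement length in monomers. Only short chains give tens of nanometres. At thickness h = 500 nm, 1 + 3b/h is about three, so your planned fit would return a third of the true viscosity. Heat a matching sample on bare silicon simultaneously, obtain viscosity there with b = 0, and fit only b to the coated sample.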